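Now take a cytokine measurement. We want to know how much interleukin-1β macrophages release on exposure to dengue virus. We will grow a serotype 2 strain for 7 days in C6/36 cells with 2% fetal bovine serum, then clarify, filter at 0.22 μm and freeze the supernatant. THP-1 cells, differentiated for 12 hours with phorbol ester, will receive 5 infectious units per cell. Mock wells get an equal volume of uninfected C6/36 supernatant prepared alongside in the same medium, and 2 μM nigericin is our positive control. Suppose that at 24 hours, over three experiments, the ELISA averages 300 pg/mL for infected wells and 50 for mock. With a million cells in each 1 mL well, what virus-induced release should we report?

The subtraction is meaningful if the mock carries the same incidental stimuli as the virus stock. Endotoxin is worth considering, because it passes a 0.22 μm filter and can induce interleukin-1β in phorbol-treated THP-1 cells. However, your supernatants were prepared side by side in the same medium and added in equal volumes, so endotoxin from serum, medium or plastic should reach both. To explain a sixfold difference, it would have to be substantially enriched in the virus stock, and nothing here suggests that. Shared medium effects and the background from phorbol treatment are represented in the 50 pg/mL mock value.

Dying cells can also release pro-interleukin-1β, which some ELISAs partly detect. Kits generally favour the mature form, so explaining the whole increase this way would require considerable lysis. Dengue can activate the inflammasome in macrophages, making mature cytokine a reasonable expectation at 24 hours. You would need a blot for the 17 kDa form or caspase-1 inhibition to make a specific claim about processing, but not to report the release measured by ELISA.

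I would report a virus-induced increase of 250 pg/mL over mock, which in 1 mL is 250 pg per million cells plated, accumulated over 24 hours at 5 infectious units per cell. Give the underlying values of 300 and 50 pg/mL alongside it, and describe it as the response to exposure to your dengue serotype 2 preparation.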